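A blot for phosphorylated TIE2 is meant to reveal whether a ligand switches on this receptor in cells lining blood vessels. Yet a weak ligand acting only at cell junctions can look inactive, probably because idle receptor elsewhere swamps the signal. Any reading pooled over unlike components can understate what one of them does.

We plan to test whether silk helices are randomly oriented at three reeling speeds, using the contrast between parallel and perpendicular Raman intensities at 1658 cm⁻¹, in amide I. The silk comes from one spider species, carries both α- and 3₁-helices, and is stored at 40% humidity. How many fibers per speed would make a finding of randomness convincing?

Replication narrows the uncertainty of a pooled reading without unpooling it. Here the peak is the blot, and the two helix types are the receptor populations. But whereas idle receptor merely dilutes, aligned α- and 3₁-helices have opposite amide I contrasts and can erase each other's signal, as probably happens in at least one silk. A hundred fibers could give a precise zero and a false verdict of disorder.

Choose the bands before the sample size. In a pilot, also fit the helical peaks at 1266, 1241 and 1416 cm⁻¹, remembering that 1241 includes β-sheet. Estimate uncertainty from replicate spectra and about 15 refits with perturbed starting values. Then budget enough fibers to pin down each contrast, and accept randomness only if all of them, along with amide I, sit tightly around zero.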